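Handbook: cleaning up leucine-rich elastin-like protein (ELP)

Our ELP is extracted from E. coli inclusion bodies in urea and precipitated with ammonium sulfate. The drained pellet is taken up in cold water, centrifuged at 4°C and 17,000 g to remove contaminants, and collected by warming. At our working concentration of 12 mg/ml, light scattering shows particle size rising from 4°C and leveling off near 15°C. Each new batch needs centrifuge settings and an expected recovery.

1. Resuspend in about 7.5 ml of cold water per gram of pellet. Leave out urea, because 4 M can push the transition beyond 50°C and prevent collection by warming.
2. Start with a 2-minute cold spin. This choice matters most. Aggregation has only begun at 4°C, so most ELP can stay in the supernatant, but losses grow with time. Budget for roughly 80% recovery, against about two thirds after a customary half hour.
3. Spin aliquots for 2, 5, 10 and 30 minutes before committing the batch, since those estimates rest on one construct. Check their temperatures afterward, as warming can add aggregates.
4. Quantify ELP in both fractions by gel densitometry, correcting for dilution and volume. Loss is pellet ELP divided by total ELP. Appearance is no substitute, because clear solutions can hold early aggregates.
5. Adopt the shortest spin that clears contaminants, as further spinning costs product. Expect input × (1 − loss) in the supernatant.
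6. Warm the supernatant for 30 minutes at room temperature to complete aggregation, then collect the ELP by spinning for 20 minutes at 25°C.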